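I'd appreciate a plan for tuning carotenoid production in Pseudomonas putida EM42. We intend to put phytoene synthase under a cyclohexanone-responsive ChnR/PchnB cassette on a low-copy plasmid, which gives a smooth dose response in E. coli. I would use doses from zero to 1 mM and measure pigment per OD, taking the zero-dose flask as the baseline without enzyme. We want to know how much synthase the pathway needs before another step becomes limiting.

First establish that dose controls expression in your strain. A flat pigment curve could mean that another step is limiting, but you would also get one if every flask made the same amount of synthase.

My reason for asking comes from a different regulator. A certain TetR/PtetA cassette responds to inducer in E. coli but is close to fully on without it in an EM42 derivative, low copy number notwithstanding. Labs have had varied results with Tet, and other versions are inducible in P. putida. None of this shows that ChnR will fail, but it does make your E. coli curve insufficient evidence.

1. Substitute GFP for the synthase, keeping your regulator, promoter, ribosome binding site and backbone.

2. Transform your EM42 strain and E. coli, and pick three independent transformants of each. Prepare empty-vector controls for both hosts.

3. Grow each with no cyclohexanone and with 1 mM, using your production medium for EM42. Take a first reading at 2 h and another at your intended harvest time. Use closed flasks with ample headspace so that vapour cannot reach the untreated cultures.

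4. Measure fluorescence per OD and remove each host's empty-vector background. Divide the corrected induced signal by the corrected uninduced signal.

5. Look for induction in E. coli, which tells you that the reporter and inducer are sound.

6. Give most attention to untreated EM42. If it sits near background while treated cells are bright, you have a working switch. If it is bright, your zero-dose flask is not an enzyme-free baseline. If the ratio is also close to 1, you have nothing to titrate.

Should it stay on, try retuning or exchanging the regulator, and repeat these steps to learn whether that helped. Once a version passes, run the reporter across your full dose range, and use the doses that give distinct expression levels for the carotenoid experiment.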